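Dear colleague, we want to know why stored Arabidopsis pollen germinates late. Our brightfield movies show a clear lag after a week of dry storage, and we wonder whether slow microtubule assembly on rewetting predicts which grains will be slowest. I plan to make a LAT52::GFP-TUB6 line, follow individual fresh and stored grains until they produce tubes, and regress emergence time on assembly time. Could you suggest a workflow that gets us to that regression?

Tagged tubulin is the usual choice, but in Arabidopsis grains it mostly gives a diffuse glow, leaving you no assembly time to score. Even pollen isoforms under native promoters in their own mutants behave this way, for reasons still unknown. A strong promoter is unlikely to help, and EB1 fusions also fail. Use the MAP4 microtubule-binding domain (MBD), which labels both grains and tubes.

1. Put LAT52::mCherry-MBD, with the fluorophore at the N-terminus, into pCAMBIA1300 and transform wild-type plants. Verify the domain's origin before ordering, since the pollen marker was described as Arabidopsis-derived but conventional MAP4 is mammalian.
2. Select a moderately bright line with filaments in grains as well as tubes, and make it homozygous. Take most care here, because good tubes do not guarantee good grains. Add H2B-GFP if you want a nuclear landmark.
3. Compare both stages with anti-β-tubulin immunofluorescence of wild-type pollen, including stored samples. Discard lines with excess bundling. The evidence is limited and other labs' results are mixed, so you need this check in your own hands.
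4. Confirm normal germination, tube growth rate and fertility, as expected at moderate expression. Tubes grow almost normally without microtubules, so staining remains necessary. Check also that 1.5 μM oryzalin removes filaments in about 15 minutes.
5. Start recording dry grains in a humid dish, then add germination medium containing 0.5% agarose. Dry grains normally look diffuse. In fresh pollen, expect faint filaments around the vegetative nucleus and sperm cells within one to two minutes, followed by a central cage. Microtubules enter the tube at a length of roughly 6.5 μm.
6. Score first filaments and emergence blind to storage treatment. Fit your regression with storage and batch included, using a time-to-event model so that ungerminated grains count as censored.

MBD may favour certain microtubules or subtly alter dynamics, so use the same line for both treatments and interpret absolute times cautiously.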